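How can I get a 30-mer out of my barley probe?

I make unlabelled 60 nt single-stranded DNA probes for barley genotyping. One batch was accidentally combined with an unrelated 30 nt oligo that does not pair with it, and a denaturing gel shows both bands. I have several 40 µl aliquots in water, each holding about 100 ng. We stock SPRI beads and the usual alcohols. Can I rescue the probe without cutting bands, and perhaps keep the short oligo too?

Best answer: Yes. Use the beads at 7.5% final PEG and let the isopropanol concentration select the length. Simply adding plenty of alcohol is unreliable, because binding depends steeply on size. Half recovery takes about 39% isopropanol for 58 nt, but about 53% for 30 nt.

1. Choose a concentration between those midpoints. At 44%, expect roughly nine-tenths of your probe to bind, with only about a twentieth of the 30-mer. Going lower favors purity, and going higher favors yield.

2. Calculate the total volume as V = X/(0.625 − Q/100), where X is the sample volume and Q is the isopropanol percentage. You need 0.375V of bead suspension (20% PEG, 2.5 M NaCl) and QV/100 of pure isopropanol. For 40 µl at 44%, that means 81 µl of beads and 95 µl of isopropanol. Pipette carefully, since three percentage points can double an oligo's recovery.

3. Mix, let the DNA bind and collect the beads on a magnet. Save the supernatant, then wash the beads and elute your probe.

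4. For the 30-mer, recalculate at 54.5% using the original 40 µl. After subtracting what you already added, the supernatant needs another 106 µl of beads and 177 µl of isopropanol. Bind, wash and elute again. Expect a little over half of the short oligo, contaminated by whatever probe escaped the first round.

5. Divide the amount you need by the fractional recovery, separately for each length. Getting 90 ng of probe takes about 100 ng of probe going in.

Before committing the batch, run pure stocks of each oligo at 41%, 44% and 47%, comparing input and eluate by fluorometry. Then process one mixed aliquot and check it on a gel. These estimates rest on one bead formulation, and mixtures can behave differently from single oligos. Recalibrate if you later use labelled probes.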